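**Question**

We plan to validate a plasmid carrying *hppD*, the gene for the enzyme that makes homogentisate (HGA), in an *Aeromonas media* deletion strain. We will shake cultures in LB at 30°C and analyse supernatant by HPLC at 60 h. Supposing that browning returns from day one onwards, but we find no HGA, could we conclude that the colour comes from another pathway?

**Best answer**

Your only sample comes long after the response begins, and ongoing reactions can wipe out early differences. Immunologists meet this when a weak T cell receptor catches up with a strong one overnight, so that both look alike.

Here, a strain that made HGA could end up looking like one that never did, probably because HGA oxidizes on its way to pigment. You could wrongly invoke a second pathway.

Sample at the first visible browning, typically near 24 h. In the best-studied strain, HGA peaks then and is scarce 12 h either side, although darkening continues until 72 h. Take an empty-vector control alongside, and confirm the peak by spiking with standard.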